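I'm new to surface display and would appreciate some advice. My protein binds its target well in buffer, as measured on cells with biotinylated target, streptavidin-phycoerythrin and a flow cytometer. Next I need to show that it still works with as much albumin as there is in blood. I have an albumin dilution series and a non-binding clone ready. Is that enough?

You also need an unrelated protein that recognizes your target but not albumin, displayed and tested at every dilution. Near-physiological albumin can boost binders' fluorescence while leaving non-binders unchanged, so your negative clone cannot reveal the true baseline.

Subtract background, divide by display level and scale each curve to its albumin-free point. Then judge your protein against that reference. If both rise together, report preserved binding without claiming higher affinity. If yours trails, suspect competition. Evidence for the boost is slim, so use the reference to see how large yours is.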